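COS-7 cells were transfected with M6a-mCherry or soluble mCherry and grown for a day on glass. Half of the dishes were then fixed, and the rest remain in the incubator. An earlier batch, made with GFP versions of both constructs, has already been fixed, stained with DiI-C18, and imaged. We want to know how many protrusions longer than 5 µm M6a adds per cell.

A traced length arises in three stages: the cell makes a protrusion of length L, fixation preserves a fraction f, and the label reveals a fraction c of what remains. Thus, measured length = c × f × L, and a protrusion counts only if L exceeds 5 µm/(c × f).

DiI can fill thin M6a tubules poorly, lowering c mainly in that group. Identical staining then imposes a stricter cutoff on M6a cells and understates the effect.

To bring c toward one, trace mCherry itself, replacing the soluble control with an mCherry-tagged surface membrane protein that induces no tubules. Alternatively, pair these red constructs with NBD-C6-sphingomyelin, which labels tips better. The staining evidence is only qualitative, so estimate c as stained length divided by tagged length in matched tubules, and also divide stain count by tag count. Reject the stain if either shortfall from one exceeds repeat-tracing error.

Because f cancels between channels, test it separately. Compare mCherry counts and lengths before and after fixation in both groups, and measure live if either drops.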